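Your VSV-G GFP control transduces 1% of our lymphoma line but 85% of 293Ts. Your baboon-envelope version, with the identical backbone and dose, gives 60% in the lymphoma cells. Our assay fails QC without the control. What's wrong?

Most likely the block is specific to VSV-G entry, often because a line has too little of the LDL receptor and its relatives. The baboon envelope (BaEV) uses ASCT1 and ASCT2 instead. The 85% in 293Ts shows that the control is active, and the 60% with BaEV shows that the backbone works in your cells, so keep the line. Don't normalise its results to VSV-G, because poor control entry would inflate every score.

1. Use the GFP control packaged with BaEV. This is the best fix, and a better control if your test vector also uses BaEV. Run a small dilution series on the lymphoma cells and read at 72 hours, since 293T titres won't predict the right dose.
2. If QC specifies VSV-G, try five to ten times more virus, spun at 800 to 1,000 g for 60 to 90 minutes at 32°C with LentiBOOST or 4 to 8 µg/ml polybrene. The gain may be modest. A day in lipoprotein-deficient serum beforehand may also raise receptor levels.
3. If that fails, ask to amend QC so that BaEV GFP is the transduction control, with VSV-G on 293Ts kept as a reagent check.

To support the change, stain both lines for surface LDLR, although the envelope comparison is already good evidence. When validating the new control, include a well with raltegravir or read again at day 7, so that carried-over GFP isn't counted as transduction.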